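Two copies of the GAL1 promoter on one yeast CRISPR plasmid are enough to make the biggest colonies poor picks. The copies probably recombine, deleting editing machinery but sparing the marker. Those cells pass selection, avoid being cut, and grow ahead of the ones you wanted.

Mammalian cells given an editor with polyethylenimine show a related drift. The edited fraction can fall during passaging, probably because edited cells absorbed the most toxic reagent. In each case, the desired cells pay a price that their competitors avoid.

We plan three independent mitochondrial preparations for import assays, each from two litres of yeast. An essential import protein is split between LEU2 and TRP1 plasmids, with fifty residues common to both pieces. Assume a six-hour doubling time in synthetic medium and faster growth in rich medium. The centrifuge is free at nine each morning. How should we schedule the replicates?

Before opening the calendar, notice how many generations separate a costly construct from its assay. Each one rewards any cell that sheds the cost. Our overlap resembles the repeated promoter, and a cell that rebuilds the gene, probably by recombination, resembles the unpoisoned neighbour. Three replicates could agree nicely and all understate the import defect. And we cannot pick small colonies out of a flask.

So build the schedule around selection for both markers at every stage. Survival won't enforce it, because an intact gene makes the second plasmid unnecessary, and one night in rich medium can bring full-length protein back. Start three separate colonies in synthetic glucose medium without leucine or tryptophan, at 30°C. Allow about twenty-two hours to expand each from 10 to 120 mL at OD600 1.0. Inoculate two litres at 0.05 at nine, and expect 0.8 the next morning. Blot every preparation beside a full-length control, and reject any with intact protein.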